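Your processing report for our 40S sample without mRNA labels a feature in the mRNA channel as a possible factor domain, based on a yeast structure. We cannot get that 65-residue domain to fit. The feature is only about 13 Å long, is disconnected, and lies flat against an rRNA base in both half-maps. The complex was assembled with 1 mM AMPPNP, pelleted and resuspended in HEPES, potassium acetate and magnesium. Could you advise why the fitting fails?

The fit most likely fails because the feature is a single AMPPNP molecule, and our suggested domain assignment should be withdrawn. A folded 65-residue domain would be about 25 Å across, whereas 13 Å of density lying flat on a base suits a stacked nucleotide. Even 5% carryover after pelleting would leave 50 µM AMPPNP, and the empty channel offers exposed bases.

1. Remove the domain and fit AMPPNP (ligand code ANP), with adenine about 3.4 Å from the rRNA base. Look for basic residues or magnesium near the phosphates, which may be weak if mobile. Refine against one half-map and check against the other.
2. Inspect an unsharpened map at a lower contour. Continuation into further bases would favor a copurified RNA fragment, while a connection to protein would suggest a tail with a stacked side chain. HEPES is worth a comparison fit, but stacks poorly.
3. The fit alone won't prove identity. If that matters, pellet through a nucleotide-free sucrose cushion, rinse, and split the sample. Freeze half directly and half with 1 mM AMPPNP restored. Loss and return of the density would strongly support the assignment. Use gel filtration instead if the cushion strips your factors.

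If the fit holds, describe the feature as consistent with AMPPNP, probably retained from assembly at 1 mM. If it stays ambiguous, leave it unmodeled. It should not be taken as evidence that the factor occupies the channel, or that the nucleotide has a function there.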